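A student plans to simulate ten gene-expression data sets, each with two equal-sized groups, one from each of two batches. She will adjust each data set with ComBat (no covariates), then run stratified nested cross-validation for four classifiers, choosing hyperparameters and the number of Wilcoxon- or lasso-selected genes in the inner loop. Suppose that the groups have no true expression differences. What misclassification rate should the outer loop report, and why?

Each gene starts with noise and a batch offset. Because group and batch coincide, ComBat treats the entire observed group difference, including its chance component, as a batch effect. It removes most of that difference using all samples, leaving group means closer together than independent sampling would produce.

The split then exposes a dependence. With exact centring, each group's values sum to zero, so if its training samples happen to be high for a gene, its held-out samples must be low. Wilcoxon or lasso selection picks the genes with the largest training differences, which are precisely those most strongly reversed in the held-out fold. The classifiers therefore learn rules that point the wrong way. Nesting cannot repair this, because the dependence was introduced before either loop.

ComBat's shrinkage does leave some difference behind, which could let a classifier recognise batch. To push error below 50%, that remainder would have to exceed ordinary sampling differences. With roughly normal offsets across genes, it is smaller, so shrinkage only softens the reversal. A few exceptionally large offsets, or surviving differences in variance, could be exceptions.

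The outer loop should therefore report misclassification systematically above 50%, potentially far above, depending on the classifier, sample size and genes retained. True error on independent samples without batch differences remains 50%. To recover that figure, the student should balance groups across batches and estimate the adjustment within training folds. Simply dropping ComBat would give optimistically low error through batch recognition.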